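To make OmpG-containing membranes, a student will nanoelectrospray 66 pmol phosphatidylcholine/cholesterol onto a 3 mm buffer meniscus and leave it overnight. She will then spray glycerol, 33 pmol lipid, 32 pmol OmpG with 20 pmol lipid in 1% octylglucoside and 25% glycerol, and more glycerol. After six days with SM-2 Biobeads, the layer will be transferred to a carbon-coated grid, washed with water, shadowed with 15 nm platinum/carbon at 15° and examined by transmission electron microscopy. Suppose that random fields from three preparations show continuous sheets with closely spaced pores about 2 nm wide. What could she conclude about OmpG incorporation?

The protein first lands on roughly 7 mm² of meniscus. The 32 pmol dose is about 2 × 10¹³ molecules, which at roughly 10 to 15 nm² each would cover that area some thirty times or more. There is thus ample OmpG for close packing, but most must be lost in spraying, enter the buffer, aggregate or pile up. As the Biobeads remove detergent, some may insert into the lipid, while some may merely adhere. Transfer and washing then remove soluble material and leave a film that can pit as it dries, particularly if glycerol remains.

The decisive step is shadowing, because the microscope mainly sees the metal. Fine shadowing normally uses about 1 to 2 nm of platinum/carbon, whereas this coat is 15 nm. Even if that thickness is measured facing the source, deposition at 15° leaves roughly 4 nm on a flat surface, twice the width of the supposed pores. Such a coat would be expected to bridge or obscure a real 2 nm opening. The metal also grows as grains that merge, leaving closely spaced gaps on the nanometre scale. The artefact is therefore the same size as the expected signal and could appear with no protein present. Agreement across random fields and three preparations would not distinguish the two, since all receive the same coating.

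She could conclude that continuous sheets reached the grid, but not that OmpG was incorporated. The 2 nm features are more likely to be texture in the metal coat than OmpG lumens, although insertion may still have occurred. She should shadow protein-free films, made with the same detergent and glycerol, and bare carbon alongside the samples, where similar features would probably appear. Negative staining, cryo-EM or AFM in buffer could then reveal protein-dependent pores, and characteristic pH-gated OmpG conductance would support functional insertion.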